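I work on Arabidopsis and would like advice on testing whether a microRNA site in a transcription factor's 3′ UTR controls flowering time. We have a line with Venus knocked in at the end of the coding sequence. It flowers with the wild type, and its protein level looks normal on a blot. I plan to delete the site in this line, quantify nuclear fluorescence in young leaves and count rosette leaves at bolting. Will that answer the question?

Fluorescence tells you how much fusion protein is present, but not how well it works. A mildly impaired factor may support normal flowering, accumulate after your deletion, and still supply too little activity to shift bolting. An unchanged leaf count would then be a false negative.

Edit wild-type plants as well as the Venus line, and select the same precise deletion in each. You need separate edits because Venus is too tightly linked to segregate away. Grow both mutants and both parents together.

For expression, subtract background and divide the Venus mutant's signal by its parent's, using equivalent cells in leaves of equal age. Use RT-qPCR to see whether the transcript changes similarly in both backgrounds.

For flowering, rely on the untagged mutant versus wild type. Count leaves in the Venus pair too, since a smaller shift despite similar derepression suggests interference.

The evidence for this effect comes from one animal protein. If a moderate allele shifts flowering equally in both backgrounds, your Venus line can serve both purposes.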